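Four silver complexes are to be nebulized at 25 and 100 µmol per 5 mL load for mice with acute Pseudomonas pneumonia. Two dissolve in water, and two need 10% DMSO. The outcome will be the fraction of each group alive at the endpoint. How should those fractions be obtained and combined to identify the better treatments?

The customary design puts everything in DMSO and subtracts one sham, but subtraction removes only what the solvent does alone. To see this, assume that survival can be written as

S(d, v) = B + V(v) + D(d) + I(d, v),

where B is the cohort's baseline, V the effect of vehicle v, D the compound's effect at dose d, and I their interaction, defined as zero in water. A concurrent sham has no drug, so S(0, v) = B + V(v). Therefore

benefit = S(d, v) − S(0, v) = D(d) + I(d, v).

V cancels only with a matching sham, and I never cancels.

For soluble silver complexes such as SCC1 and SCC22, benefit falls with dose in 10% DMSO but holds or rises in water. Attributing this to I is an assumed step. It is likely, though differences between runs could contribute.

A ranking across vehicles would mix D with I. Hence give the soluble pair in water, run a sham for each vehicle, and rank each pair separately, reading the DMSO results as properties of those formulations.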